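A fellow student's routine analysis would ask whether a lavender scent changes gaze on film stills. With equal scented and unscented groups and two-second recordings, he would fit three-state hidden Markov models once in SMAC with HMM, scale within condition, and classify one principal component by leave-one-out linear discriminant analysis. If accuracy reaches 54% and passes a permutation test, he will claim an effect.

One fit cannot support that claim. With these data and methods, changing the random seed moves accuracy a few percentage points, making weak significance come and go. His permutations never refit the models, so they miss it.

He should replace within-condition scaling with pooled scaling and learn it, the component and the classifier on training folds only. He should then refit under ten prespecified seeds, test each against the same 2,000 shuffles by participant, and report every outcome. If only some are significant, he should call the scent result fragile.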